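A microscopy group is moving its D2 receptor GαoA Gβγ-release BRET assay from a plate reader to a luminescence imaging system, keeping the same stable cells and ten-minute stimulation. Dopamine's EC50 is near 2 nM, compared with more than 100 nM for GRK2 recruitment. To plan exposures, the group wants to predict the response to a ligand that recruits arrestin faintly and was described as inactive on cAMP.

Scaling the faint response up modestly ignores sensor saturation, which persists under a microscope. At full occupancy, a ligand supplies stimulus τ, its efficacy, and a finite sensor pool returns τ/(1 + τ). Dopamine's potency shift suggests that GαoA multiplies τ enormously. Multiplying 0.2 by a hundred, for example, lifts the plateau from 17% to 95%. Therefore predict 95-100% of dopamine's response. Take efficacy from less amplified readouts, and bias from dopamine-normalised transduction coefficients compared across pathways. Reports are mixed, so image aripiprazole to check that it too reaches full height.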